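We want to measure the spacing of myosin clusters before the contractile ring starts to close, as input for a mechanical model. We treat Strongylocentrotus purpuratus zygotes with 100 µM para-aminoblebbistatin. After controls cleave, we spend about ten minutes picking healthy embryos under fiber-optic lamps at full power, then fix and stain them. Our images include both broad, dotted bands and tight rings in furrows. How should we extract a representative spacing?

Most people would segment the clusters and average their nearest-neighbor distances across all treated embryos. Here that would probably mix arrested bands with rings that had resumed contracting. Although para-aminoblebbistatin is called photostable, 5–7 minutes of intense white light can lift its block with the drug still present, and your picking step lasts longer. Selecting only broad bands is unsafe too, since some may have begun to condense.

Prepare a new batch for the model.

1. Add 100 µM drug about an hour before cleavage and cover the culture with foil.
2. Judge timing from a separate dish of solvent-treated siblings.
3. Fix directly from the covered culture in dim light, and pick healthy embryos afterward.
4. Confirm that the bands are broad, measure nearest-neighbor distances within each embryo, and summarize across embryos.

The light threshold is unknown, so put one live aliquot through your old picking routine at the same temperature. If tight rings appear only there, leave the earlier images out of the model.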